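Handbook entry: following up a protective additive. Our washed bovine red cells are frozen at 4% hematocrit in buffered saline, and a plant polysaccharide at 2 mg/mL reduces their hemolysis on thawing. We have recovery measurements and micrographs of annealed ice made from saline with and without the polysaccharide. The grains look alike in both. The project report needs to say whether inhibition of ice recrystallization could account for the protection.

Measure the ice with cells present before rejecting this mechanism. Cells may change how an additive behaves, so a compound that is inactive in saline can still inhibit recrystallization in the suspension you freeze.

1. Prepare buffer, additive in buffer, cells in buffer, and additive plus cells. The last two matter most, because comparing them separates a joint effect from cells merely obstructing ice.
2. Wash the cells to remove plasma, and keep the additive at its protective 2 mg/mL.
3. Match hematocrit between the cell groups. Run the working 4% and a surrounding series, including 8% as a reference, since activity in a denser suspension may not apply to ours.
4. Drop 6 μL from about 1.5 m onto a slide at −78 °C to make fine grains. Anneal at −8 °C for 20 minutes to let them grow.
5. Under polarized light, average the sizes of the ten largest crystals per field to obtain G. Use at least three independent replicates to estimate scatter.
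6. Calculate G(additive + cells)/G(cells) and G(additive)/G(buffer). Inhibition is cell-dependent if the first ratio is clearly below both one and the second. Test the interaction in a two-way analysis of variance on log G.
7. Confirm in a second assay. Bring all four mixtures to 60% sucrose by weight, freeze 6 μL rapidly between slides, and image every two minutes for 50 minutes at −8 °C. Look for slower growth in the combination.

If only the combination is active, report inhibition in the presence of cells that may contribute to protection. Smaller grains do not prove the cause of better recovery. Inactivity at 4% makes the case against the mechanism much stronger. Evidence for cell-dependent inhibition is narrow, so let these measurements decide whether it applies here.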